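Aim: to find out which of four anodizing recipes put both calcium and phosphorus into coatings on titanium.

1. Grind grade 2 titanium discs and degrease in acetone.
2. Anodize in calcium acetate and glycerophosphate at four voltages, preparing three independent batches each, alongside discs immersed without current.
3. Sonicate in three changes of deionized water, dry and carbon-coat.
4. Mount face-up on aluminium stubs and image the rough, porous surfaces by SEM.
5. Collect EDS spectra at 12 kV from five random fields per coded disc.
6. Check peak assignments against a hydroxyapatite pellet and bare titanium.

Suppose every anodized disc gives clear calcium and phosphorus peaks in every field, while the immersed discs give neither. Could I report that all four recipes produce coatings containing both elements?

Calcium and phosphorus start in the bath, and I can see them ending up within the growing oxide, adsorbed on its surface, or dried inside pores as leftover electrolyte. The last two could mislead. The immersed discs argue against simple adsorption or carryover, although they are smoother than the anodized ones and cannot fully represent pore trapping. However, the bath salts are water-soluble, and three changes with sonication should remove accessible residue and loose deposits. Clear peaks in every field across independent batches are hard to attribute to stray crystals. Material sealed in or firmly bound is reasonably counted as part of the coating.

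Next I ask whether something else could generate those X-rays. Phosphorus emits near 2.01 keV and calcium near 3.69 keV, and 12 kV excites both adequately. Gold, platinum or zirconium could confuse the phosphorus assignment, but these samples are carbon-coated, commercially pure titanium. Titanium's main line near 4.51 keV and its escape peak near 2.77 keV are well separated from both. Aluminium from the stub and any silicon from grinding also fall elsewhere, and the hydroxyapatite and bare titanium references check the assignments directly.

The beam may pass through a thin coating into the metal, but that would dilute the signals, and the immersed discs show that the substrate supplies neither peak. Roughness and pores alter how many X-rays escape to the detector, affecting phosphorus more than calcium. That would matter for concentrations, calcium-to-phosphorus ratios or ranking the recipes, but it cannot create characteristic peaks. Likewise, EDS does not identify the chemical phase or show uniformity with depth, and your statement depends on neither.

I would go ahead as planned. Given those results, I am confident that the risk of residue or spectral overlap explaining the peaks is small, and you could report that all four recipes produce coatings containing both calcium and phosphorus, as detected by EDS.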